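Dear student,

Anyone studying secretion would assume that an antibody added to both drug and control dishes cancels out. In endothelial cells it need not. Antibody traps von Willebrand factor at its exit sites and, combined with actin disruption, greatly increases fusion between granules, probably by stalling membrane retrieval. Either treatment alone does little.

Nor are reporters of the same structure interchangeable. In fly pupae, Utrophin-GFP slows migrating fat cells, probably by stabilising their actin, whereas LifeAct-GFP has no detectable effect on speed. Tracking nuclei in animals lacking the reporter tells them apart.

Both problems come to light only when the label is left out. That bears on your fallback plan.

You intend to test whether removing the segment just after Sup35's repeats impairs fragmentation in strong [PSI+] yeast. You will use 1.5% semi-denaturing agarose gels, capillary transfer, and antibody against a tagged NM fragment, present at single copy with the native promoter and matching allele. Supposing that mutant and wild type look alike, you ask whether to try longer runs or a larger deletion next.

Both options retain a probe that participates in the process, and such a probe can act differently on a normal system and an impaired one. NM is your antibody and the deletion your drug, except that this combination conceals an effect. The deletion slightly enlarges aggregates, and the fragment can undo that, perhaps by attracting chaperones. Longer runs cannot resolve a difference that has vanished, and you might abandon an informative mutant.

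Remove the fragment next, since even a matching, single-copy, native-promoter version can cause this false negative. Compare tracer-free strains with Sup35 antibody at matched protein levels. If the shift is doubtful, deplete their seeds with 3 mM guanidine hydrochloride for about 12 hours, stopping before curing, then wash it out and count seeds. With conversion unchanged, poor fragmentation should slow recovery. Should you need a tag, choose as the fly workers do: test matching full-length Sup35, tagged between M and C, and keep it only if it preserves the untagged shift.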